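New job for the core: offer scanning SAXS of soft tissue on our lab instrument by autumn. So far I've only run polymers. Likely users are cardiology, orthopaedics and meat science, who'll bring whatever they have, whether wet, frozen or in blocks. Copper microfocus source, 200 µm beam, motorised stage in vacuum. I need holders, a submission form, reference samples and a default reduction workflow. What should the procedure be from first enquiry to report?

Start each enquiry with a short call and a two-sample pilot, because preparation largely decides what you can measure. The form should cover the question, species, anatomical orientation, fixation, freezing, exact embedding medium, thickness, controls, hazards, ethics approval and permission to cut. Check blocks for collagen peaks before promising collagen maps, since Technovit 9100 embedding can erase them even when muscle peaks survive.

Build an open frame for embedded slices and O-ring cells with mica or Kapton windows for wet tissue. Aim for 1 mm thickness, since histology sections scatter too weakly. Thaw frozen tissue once and seal it with a little saline, or its own juice for meat. Leak-test by weighing cells before and after pumping.

Keep silver behenate for q, glassy carbon for intensity, and rat tail tendon and fixed muscle as tissue references. Cover roughly 0.07 to 1.5 nm⁻¹. Wet collagen's third order lies near 0.28 nm⁻¹ and the fresh muscle lattice near 0.17, moving to roughly 0.25 in paraffin or Technovit 9100, so set fitting windows to suit and compare only matching preparations.

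Photograph each mount, map transmission, then start with 200 µm steps at 60 seconds. A 5 mm square takes about ten hours, so use fewer points for unfixed tissue.

By default, mask, normalise to time and transmission, subtract the matching blank, and integrate radially and azimuthally. Report maps of intensity, peak area, spacing and orientation, with example fits and preparation details, ideally beside histology. Rehearse everything on butcher's meat and tendon before autumn.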